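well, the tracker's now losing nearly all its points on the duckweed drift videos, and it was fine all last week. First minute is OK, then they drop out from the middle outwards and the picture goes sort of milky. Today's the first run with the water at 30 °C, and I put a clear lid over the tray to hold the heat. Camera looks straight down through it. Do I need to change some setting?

That sounds like condensation under the lid, so leave the tracker settings alone. Vapour from the warm water fogs the cooler lid and wipes out the contrast the tracker needs. Lift the lid when the picture goes milky, and it should clear at once.

- The simplest fix is to film without the lid, holding the temperature by standing the tray in a water bath with an aquarium heater. Keep the heater out of the tray itself, where its convection would move the duckweed, and use a tall card surround to block draughts.
- If you need the lid, keep it a few degrees warmer than the water. Prewarming a glass sheet to about 40 °C works for short runs, while long ones need continuous gentle heat, such as warm air across the top.
- You can also treat the underside with an anti-fog coating, but I'd leave that until last. Many contain surfactants, and one drip can change the surface tension and the drift.

Repeat today's runs, since the fogged stretches won't give trustworthy tracks. If you're comparing temperatures, use the same cover arrangement for all of them, because a lid also changes air movement and evaporation, and that could look like a temperature effect against last week's open tray.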